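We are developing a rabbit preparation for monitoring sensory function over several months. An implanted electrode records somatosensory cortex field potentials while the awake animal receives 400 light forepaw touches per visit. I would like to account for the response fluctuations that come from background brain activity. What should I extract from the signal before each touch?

Extract baseline-corrected voltage just before contact and, from the previous two seconds, the proportion of 1–50 Hz power inside a band fitted for each visit. Scan lower cutoffs from 1 Hz and upper cutoffs spanning 5 to at least 40 Hz, choosing whichever predicts responses best in five-fold cross-validation.

The default 1–5 Hz band reflects anesthetized cortex and misses faster waking changes. In awake mouse barrel cortex, expect it to lose roughly a third of the explainable variance. Rabbits may differ, so compare both bands on 30% of touches excluded from all fitting.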